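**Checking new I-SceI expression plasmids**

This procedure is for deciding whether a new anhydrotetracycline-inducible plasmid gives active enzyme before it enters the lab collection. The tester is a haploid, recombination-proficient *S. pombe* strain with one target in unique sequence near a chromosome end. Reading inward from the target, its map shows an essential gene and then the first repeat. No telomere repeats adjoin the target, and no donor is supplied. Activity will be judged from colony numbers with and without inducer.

Survival can conceal cutting near a dispensable end. Beside gal1, nearly all cut cells live, probably because they recombine at a repeat about 20 kb inward and can spare the DNA lost on the way. In this tester, an essential gene lies before the first inward repeat. Using that repeat to gain a new end, or annealing it to a distal copy, would delete the gene, and there is no telomere seed at the cut. Survival should therefore report cutting, so use the ordinary plating assay.

1. **Prepare four strains.** Use the tester with the new plasmid, with a known active plasmid, and with empty vector, plus a strain that has the new plasmid but no target. These separate killing by cleavage from harm done by the inducer or the protein.

2. **Grow them without inducer to mid-log phase.** Early expression could enrich for cells with damaged targets and weaken the response.

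3. **Count and dilute the cells.** Aim for a few hundred colonies per uninduced plate, so that colonies stay separate and a drop is easy to measure.

4. **Spread equal volumes on plates with and without 9 μM anhydrotetracycline.** Use replicate plates and maintain plasmid selection, since cells that lose the plasmid escape cutting.

5. **Incubate the plates together until counts stop rising.** Counting too soon would score slow growers as dead.

6. **Divide induced by uninduced counts for each strain.** This corrects for differences in plating efficiency. Expect some survivors, because cells can escape cutting or repair the break in other ways.

7. **Read the controls first.** The known active plasmid should lower the count sharply, while the empty-vector and no-target strains should plate normally. If the active control fails, check induction and repeat.

8. **Decide on the plasmid.** Accept it into the collection when colony numbers fall sharply only with both enzyme and target present.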